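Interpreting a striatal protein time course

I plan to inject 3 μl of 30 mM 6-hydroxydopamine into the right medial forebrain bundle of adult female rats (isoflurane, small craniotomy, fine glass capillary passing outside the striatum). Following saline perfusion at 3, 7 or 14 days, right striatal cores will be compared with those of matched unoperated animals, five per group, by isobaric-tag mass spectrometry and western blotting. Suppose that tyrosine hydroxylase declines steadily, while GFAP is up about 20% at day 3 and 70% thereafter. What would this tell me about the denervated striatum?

6-Hydroxydopamine enters catecholamine neurons through their uptake transporters and damages them by oxidation. Injected into the medial forebrain bundle, it destroys the nigrostriatal axons, so their terminals degenerate in a striatum that the capillary has not touched. Tyrosine hydroxylase marks those terminals, while GFAP reports the response of astrocytes.

Your controls had no anaesthesia or craniotomy, so it is reasonable to ask whether surgery alone could raise GFAP. To explain your result, it would have to produce a large, sustained response in deep tissue away from the wound. Gliosis from a small craniotomy and fine capillary is concentrated in the underlying cortex and along the track, which your cores exclude. Any widespread effect of brief isoflurane anaesthesia and surgery should be small and fade over days. Your signal instead grows after day 3 and persists to day 14, in the very tissue that is losing its terminals. Vehicle-injected controls would be the closer match, but their absence is unlikely to change this interpretation.

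The time course indicates progressive loss of dopaminergic innervation accompanied by reactive astrogliosis. The astrocyte response is modest at day 3, well established by day 7 and sustained through the second week, as expected around degenerating terminals. The 70% rise measures GFAP abundance, which can increase as existing astrocytes enlarge and make more filaments, so it should not be read as 70% more astrocytes.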